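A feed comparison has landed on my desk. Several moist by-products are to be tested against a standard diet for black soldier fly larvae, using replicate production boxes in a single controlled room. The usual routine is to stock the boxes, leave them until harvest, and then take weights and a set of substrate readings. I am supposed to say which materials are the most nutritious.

What will the larvae actually experience? The thermostat governs the air, but each substrate makes heat on its own timetable. A gap of 20 °C could open and close before I took a single reading. Above all, then, I need core temperatures from every box, at least daily from stocking.

While there, I'll record pH, edge temperature and where the larvae sit, and weigh a sample. Daily percentage growth is 100 × ln(later weight / earlier weight) / days elapsed. Plotting these together will show whether slow growth follows heating. I'll compare the peaks, their timing and the time above several thresholds, test diet by time with boxes as repeated units, and count survivors.

If the histories agree, I can set heat aside. If they don't, I can only rank feeds together with the conditions they create. Heat's share of any weight difference is uncertain, so I'd check it using cooled and uncooled boxes of each diet, with equal ration, moisture and density. Once the cooled curves match, a smaller gap would point to heat.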